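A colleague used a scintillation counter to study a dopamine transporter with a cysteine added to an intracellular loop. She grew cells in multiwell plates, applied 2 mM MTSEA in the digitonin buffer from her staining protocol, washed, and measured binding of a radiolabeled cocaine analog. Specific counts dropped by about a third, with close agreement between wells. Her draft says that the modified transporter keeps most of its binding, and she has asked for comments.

Measured inhibition is the product of two fractions: the share of transporters modified and the share of binding each one loses. Her counts could mean that every transporter lost a third of its binding, or that a third lost all of it. MTSEA can reach the cytoplasmic face poorly despite its reputation for crossing membranes, and agreement between wells cannot exclude this.

She should cross a digitonin series, from zero to beyond 25 μg/mL, with five-minute exposures to MTSEA from 1 μM to 5 mM. After washing and subtracting nonspecific counts, she should normalize each curve to wells given the same digitonin without MTSEA. Those wells also reveal whether binding survives and the cells stay attached. The right dose is the lowest that gives maximal inhibition while retaining good specific binding. She should then confirm that the parent lacking the cysteine reacts much more slowly at that dose.

Her claim is worth considering only if inhibition stays partial after leveling off with both detergent and reagent.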